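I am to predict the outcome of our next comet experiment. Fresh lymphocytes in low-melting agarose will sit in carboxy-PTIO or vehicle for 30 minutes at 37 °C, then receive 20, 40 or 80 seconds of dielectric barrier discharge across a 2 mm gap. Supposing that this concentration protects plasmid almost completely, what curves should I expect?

Any forecast from plasmid assumes that the additive does nothing new once there is a cell around the DNA. But cells respond to chemicals, sometimes with DNA breakage, so a protector can supply the signal it was supposed to remove. My vehicle curve should climb with exposure, while the scavenger curve might already be high before the discharge starts. I could easily misread that as evidence against nitric oxide.

Reasoning alone won't give me the size, but carboxy-PTIO is known to be capable of about 60% visually scored damage in lymphocytes under this incubation, unchanged by plasma. So a high, flat line is a real possibility. I can't count on it, because other laboratories see no harm, or even benefit, with different cells and endpoints.

I'll add zero-second slides for scavenger and vehicle, with buffer and a positive control, and plot raw scores. A normal start and a shallower climb will mean protection. Tracking the vehicle from zero will mean none. Starting high and staying flat will mean reagent damage, in which case I'll report nitric oxide's role in cells as undetermined.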